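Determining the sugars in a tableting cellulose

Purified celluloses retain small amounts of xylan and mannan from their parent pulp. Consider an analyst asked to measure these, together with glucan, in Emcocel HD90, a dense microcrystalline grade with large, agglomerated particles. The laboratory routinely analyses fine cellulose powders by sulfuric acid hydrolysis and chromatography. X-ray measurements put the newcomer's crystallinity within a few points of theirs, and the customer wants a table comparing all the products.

This grade calls for ball-milling and a four-hour swell. An hour in concentrated acid serves fine powders well but can leave part of HD90 unhydrolysed. Slow penetration of densely packed cellulose is the likely reason, and crystallinity is a poor guide to it. Since the missing sugar is mainly glucose, the customer's table would exaggerate the proportion of hemicellulose.

Begin by milling the sample to break its agglomerates, and dry it afterwards. Weigh out roughly 5 mg three times, recording the exact masses. Mix each portion with 50 µL of 72% (w/w) sulfuric acid until it is wet throughout, and keep it at room temperature for four hours with occasional mixing. Add 1.45 mL of water carefully. Autoclave samples and sugar recovery standards together for one hour at 121 °C, then centrifuge, examine the tubes for residue and analyse the supernatants.

Analysts often hesitate to extend swelling for fear of destroying the minor sugars. At room temperature, however, expect considerably more glucose with little change in xylose or mannose. That expectation should not be carried over to a 30 °C bath.

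Always judge completeness against the amount weighed:

Polymer (%) = 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional recovery of the standard).

The anhydro factor is 0.90 for glucose and mannose and 0.88 for xylose. Complete analysis of a pure cellulose totals nearly 100%, but forcing the figures to that total erases the evidence of failure. Even the longer treatment may leave around a fifteenth of the mass unexplained. Report this, and test for lignin and extractives before assigning it to cellulose.

The four-hour figure rests on little evidence and is not an established optimum. Verify it on each unfamiliar product by running both swelling times beside an easily hydrolysed control. Extra glucose with constant minor sugars shows that the short swell was inadequate, whereas diminishing xylose reveals damage. Hemicellulose-rich biomass requires separate validation.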